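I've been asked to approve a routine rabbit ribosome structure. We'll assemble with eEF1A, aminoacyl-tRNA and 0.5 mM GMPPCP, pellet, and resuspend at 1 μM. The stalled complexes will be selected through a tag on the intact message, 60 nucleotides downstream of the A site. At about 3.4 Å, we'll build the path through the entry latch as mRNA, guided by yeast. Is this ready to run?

A concentrated additive followed by dilution makes me pause, because small molecules can stay behind in unoccupied binding sites. With a truncated message, GMPPCP may remain in the latch and get mislabeled as something borrowed from a homolog.

But that takes a vacancy. Our message runs far beyond the entrance, and selecting on its downstream tag recovers ribosomes whose RNA passes through the latch. The contacts that a free nucleotide would use already have their normal partner.

I'll approve the plan as written, and trace the message outward from the A site as far as the density supports.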